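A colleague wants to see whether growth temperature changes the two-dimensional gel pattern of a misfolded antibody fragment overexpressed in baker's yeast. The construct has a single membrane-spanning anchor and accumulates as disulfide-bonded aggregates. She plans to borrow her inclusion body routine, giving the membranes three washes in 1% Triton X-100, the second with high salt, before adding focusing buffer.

These aggregates are anchored in yeast membranes, which makes the inclusion body routine a poor fit. Triton washing builds them into larger masses that focusing buffer cannot dissolve even with reductant. She would throw away her antibody fragment with the last pellet. Left unwashed, nearly all of it goes into solution.

Any rinse she keeps should be free of detergent. My recommendation is to delete all three washes and put the membranes straight into 7 M urea, 2 M thiourea and 2% CHAPS, always with 75 mM DTT to break the disulfides.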